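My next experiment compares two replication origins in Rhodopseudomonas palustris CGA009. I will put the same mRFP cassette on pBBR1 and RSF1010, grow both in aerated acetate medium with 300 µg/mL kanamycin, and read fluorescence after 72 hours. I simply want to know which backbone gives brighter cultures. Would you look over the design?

Give both backbones a gentamicin marker and select with 300 µg/mL gentamicin sulfate. Kanamycin would skew your comparison: it maintains pBBR1-mRFP well but leaves RSF1010-mRFP under one copy per chromosome, despite continued growth. Gentamicin raises the latter's signal severalfold. At 72 hours, check three independent transformants of each by qPCR for marker copies per chromosomal dxs, including a wild-type control. Add flow cytometry, since about a fifth of pBBR1 cells and half of RSF1010 cells stay dark. Compare brightness once every clone shows several copies and consistent signal.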